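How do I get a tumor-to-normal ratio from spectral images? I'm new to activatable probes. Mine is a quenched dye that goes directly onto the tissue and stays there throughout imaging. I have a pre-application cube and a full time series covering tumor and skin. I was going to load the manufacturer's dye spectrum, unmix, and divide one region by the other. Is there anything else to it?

Best answer: Yes, you should measure what your probe looks like before it reacts. Quenchers leak some light, and without a wash all that material is still in view. The catalog spectrum will assign most of it to activation, raising your denominator and flattening the contrast. Removing frame one only helps with an offset that never changes, and droplets spread and drain.

Fortunately, the leaked light can have its own spectral shape. Draw a region on skin in the earliest post-application cube and call it "intact." Don't use tumor, where a minute can be enough for activation. Draw another on the fully developed tumor and call it "activated." Subtract the corresponding autofluorescence from each.

Run nonnegative unmixing with those two plus your pre-application tissue and stage spectra. Compare activated signal per area after deducting pre-probe values. Report both regions too, since near-zero skin values make ratios unstable.

This has little validation across probes, so try it with and without "intact," and confirm activation with an inhibitor. If the normalized shapes differ no more than repeats do, stick with one dye spectrum and baseline subtraction.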